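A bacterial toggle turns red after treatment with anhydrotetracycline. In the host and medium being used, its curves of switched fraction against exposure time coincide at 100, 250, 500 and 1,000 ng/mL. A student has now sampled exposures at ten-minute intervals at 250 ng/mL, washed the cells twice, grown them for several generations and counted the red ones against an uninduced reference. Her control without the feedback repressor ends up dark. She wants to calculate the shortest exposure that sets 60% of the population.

Each cell commits once its repressor has been inactive long enough for the opposing state to sustain itself. Call that cell's required exposure T(c), where c is the inducer concentration. After washout and regrowth, it is red if the pulse length t was at least T(c). The measured fraction is therefore

F(c, t) = P(T(c) ≤ t).

When extra inducer speeds repressor inactivation, T falls as c rises. A time course at a routine dose then overestimates the attainable minimum, and both variables need scanning. For this switch, the curves already coincide over a tenfold range that includes the student's dose. Within that plateau, F(c, t) reduces to F(t), and her single series is sufficient:

minimum exposure = smallest t for which F(t) ≥ 0.60.

She should take the first sample reaching 60%. The true crossing lies between it and the preceding sample, subject to counting error. The dark control supports reading red cells as memory. She can report that interval with the concentration, fraction and time since washout, without testing further doses.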